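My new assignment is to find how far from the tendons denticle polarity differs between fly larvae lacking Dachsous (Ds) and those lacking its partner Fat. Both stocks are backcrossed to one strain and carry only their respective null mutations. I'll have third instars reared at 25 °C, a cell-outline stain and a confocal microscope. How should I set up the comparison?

Strain differences would be most people's first concern, but the shared background deals with them.

Reading a distance from the farthest altered row makes me pause. When one group receives extra material and the other doesn't, incidental effects can masquerade as specific reach. Ds overexpressed in tendons shifts distant rows even without Fat, so such experiments need an expressing ft− control with its own baseline.

That problem needs something to have been added. These animals carry only null mutations, with no driver or transgene, so there is no overexpression effect to subtract. The difference between the mutants is itself what I've been asked for.

I'll compare them directly, starting with at least five larvae each. I'll assign distances from cell outlines, score each row blind as (anterior − posterior)/all denticles, and report where the genotypes differ, with confidence intervals across larvae.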